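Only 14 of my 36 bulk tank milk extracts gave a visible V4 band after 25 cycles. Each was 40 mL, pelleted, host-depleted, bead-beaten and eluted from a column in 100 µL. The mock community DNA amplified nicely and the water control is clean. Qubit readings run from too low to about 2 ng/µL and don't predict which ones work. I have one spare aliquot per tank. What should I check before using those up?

My best bet is too little bacterial template for 25 cycles. Good bulk milk carries few bacteria, and Qubit mostly sees leftover cow DNA. Inhibition from calcium or protein comes next, and your mock DNA tests neither problem.

Run 16S qPCR on a few failed and successful extracts, neat and at 1:10, and spike each with dilute mock DNA alongside the same spike in water. Endpoint PCR will do if the spike gives only a modest band.

If the spike amplifies normally but the extract alone is late, template is scarce. Use 5 µL per 25 µL reaction and pool replicate reactions, or concentrate half the eluate to 15 µL. Going to 30 cycles or more is a last resort, as it skews abundances. Keep cycling the same for all tanks, and sequence extraction blanks and a diluted mock, since contaminants matter more here.

If dilution helps or the spike is suppressed, add BSA at 0.4 µg/µL or do a bead cleanup.

Should tanks with high plate counts still have few copies, suspect extraction losses, especially if the milk was frozen, because depletion destroys DNA from damaged bacteria. Compare with and without depletion on other milk stored the same way. If you spun the milk untreated, also try adding 2.7 mL of 0.5 M EDTA (pH 8.0) and 1.8 mL TE per 40 mL beforehand, which keeps casein from clotting in the pellet and can raise the 16S signal. Then extract all your spares by the best method, eluting in 30 to 50 µL.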